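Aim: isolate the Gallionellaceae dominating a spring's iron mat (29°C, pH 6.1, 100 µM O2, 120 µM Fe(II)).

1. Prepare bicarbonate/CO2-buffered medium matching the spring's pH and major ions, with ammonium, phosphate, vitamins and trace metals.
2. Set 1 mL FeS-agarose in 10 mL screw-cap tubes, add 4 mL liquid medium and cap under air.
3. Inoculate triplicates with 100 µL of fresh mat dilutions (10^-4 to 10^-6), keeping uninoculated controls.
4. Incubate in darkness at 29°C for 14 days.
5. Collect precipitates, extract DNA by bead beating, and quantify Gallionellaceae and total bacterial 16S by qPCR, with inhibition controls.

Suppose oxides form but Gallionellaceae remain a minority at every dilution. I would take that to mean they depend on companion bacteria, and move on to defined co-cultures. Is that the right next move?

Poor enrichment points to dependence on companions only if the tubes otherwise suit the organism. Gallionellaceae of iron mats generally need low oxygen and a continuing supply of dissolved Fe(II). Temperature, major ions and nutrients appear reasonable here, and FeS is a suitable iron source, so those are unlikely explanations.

But where will the cells sit? With air above and FeS below, it seems safe to assume that they will occupy a suitable level, as they do when a gel supports them. This overlay is liquid. Cells attached to their dense oxides should sink onto the FeS, which consumes oxygen and probably leaves them nearly anoxic. Even fully independent Gallionellaceae could then remain a minority.

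Co-cultures should wait until the series has been repeated with an FeS-free shelf to catch settling cells. Set a base of 1–2 mL of medium with 0.5% agarose. Tilt the tube 45° and set 0.5–0.8 mL of FeS-agarose on one side, leaving part of the base exposed. Add 4 mL of liquid, and keep the air headspace so that oxygen reaches the shelf.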